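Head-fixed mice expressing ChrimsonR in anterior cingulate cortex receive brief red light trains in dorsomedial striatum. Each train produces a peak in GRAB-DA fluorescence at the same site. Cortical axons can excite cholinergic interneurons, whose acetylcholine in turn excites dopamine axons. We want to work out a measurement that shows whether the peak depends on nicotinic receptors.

Write the peak as P = N + R, where N requires nicotinic receptors and R does not. If an antagonist removes a fraction e of N, the fractional loss is

L = 1 − P(after)/P(before) = eN/(N + R).

A loss near zero thus means that either N or e is small. Crucially, e belongs to a particular route and stimulus. Systemic mecamylamine at 10 mg/kg can remove over half of a visual response while leaving the optogenetic peak intact. Intense artificial drive might overcome partial blockade, but that idea is untested, and dimmer light is no assured remedy.

To reveal N, we must raise e by putting the drug where release occurs. Stimulate and record through an optofluid cannula, a fiber with a fluid channel. Measure baseline peaks, pump in 2 µg/µL mecamylamine at 0.06 µL/min for ten minutes, and remeasure. Fluid delivery and rundown also cause losses, so compare L with each mouse's saline value.

Expect L near 0.6. Because e may still be below one, the surviving signal need not all be R.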